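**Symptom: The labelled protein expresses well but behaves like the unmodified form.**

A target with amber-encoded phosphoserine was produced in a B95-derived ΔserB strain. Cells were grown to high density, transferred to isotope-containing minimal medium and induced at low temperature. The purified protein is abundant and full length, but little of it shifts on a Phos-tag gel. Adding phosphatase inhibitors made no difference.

**Remedy:** Remake the sample by low-density growth in complete labelled medium, and express at 37°C. Dilute an overnight non-inducing starter of fresh cotransformants 1:100 into a medium such as Celtone complete. Shake at 37°C and induce with 1 mM IPTG when OD600 reaches 0.6–0.8. Do not concentrate the culture. Reduce the temperature towards 25°C only for solubility.

**Likely cause:** With release factor 1 absent, near-cognate tRNAs read the amber codon when phosphoserine insertion fails. Dense, cool protocols can therefore give normal yields in which most molecules never carried phosphate.

**Verification:** These conditions are not established across many sites. Before spending isotope, test 25, 30 and 37°C with early and overnight harvests in the equivalent unlabelled medium. Using Phos-tag and an unmodified control, select the highest value of shifted/(shifted + unshifted). A residual tenth to fifth without phosphate is normal. Examine the labelled batch again, adding mass spectrometry to distinguish substituted residues from dephosphorylation, which removes 80 Da.

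**Alternative:** If cold expression is essential and truncated chains are easily removed, use a ΔserB host with release factor 1.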